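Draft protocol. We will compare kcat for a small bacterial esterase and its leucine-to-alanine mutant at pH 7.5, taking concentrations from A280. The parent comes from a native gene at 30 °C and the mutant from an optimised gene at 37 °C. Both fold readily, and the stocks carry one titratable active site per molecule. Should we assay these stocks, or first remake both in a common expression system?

Comments. A mutation can change the extinction coefficient, but this one touches no residue that absorbs at 280 nm.

Using total protein as working enzyme understates turnover when inactive molecules share the signal. That probably explains why a difficult folder such as enterokinase varies severalfold in apparent kcat with codons and expression temperature, even after inhibitor purification. It requires a poorly folded population, however, and these readily folding stocks titrate as fully active. Use them as they are.

1. Determine both concentrations by A280.
2. Measure initial rates over the same substrate series.
3. Fit Vmax, divide by enzyme concentration, and compare the kcat values.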